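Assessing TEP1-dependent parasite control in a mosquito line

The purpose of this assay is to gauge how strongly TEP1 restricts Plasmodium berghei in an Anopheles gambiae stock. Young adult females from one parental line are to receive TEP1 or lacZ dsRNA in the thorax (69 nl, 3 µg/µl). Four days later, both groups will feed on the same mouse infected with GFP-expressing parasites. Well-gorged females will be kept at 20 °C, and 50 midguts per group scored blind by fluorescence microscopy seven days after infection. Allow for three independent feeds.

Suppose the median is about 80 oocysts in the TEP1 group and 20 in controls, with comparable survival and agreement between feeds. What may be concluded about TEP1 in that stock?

The median burden is four times higher after TEP1 dsRNA. Both groups come from one stock and feed on the same mouse, scoring is blind, and comparable survival argues against selective loss of heavily infected females.

Injection wounds can stimulate immunity, but the lacZ controls receive the same wound and RNA dose, with the same four days to recover, so injury does not explain the difference. Silencing may also be incomplete. However, any remaining TEP1 would continue killing parasites and narrow the gap. That would complicate a negative result, but it cannot create a fourfold increase that recurs across three feeds. Report each feed's medians and infection prevalence, and compare counts with feed included as a blocking factor.

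TEP1 strongly restricts P. berghei in this stock. Silencing it raises the median day-7 oocyst burden about fourfold, meaning that controls carry roughly 75% fewer oocysts, and complete loss of TEP1 would be expected to have at least as large an effect.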